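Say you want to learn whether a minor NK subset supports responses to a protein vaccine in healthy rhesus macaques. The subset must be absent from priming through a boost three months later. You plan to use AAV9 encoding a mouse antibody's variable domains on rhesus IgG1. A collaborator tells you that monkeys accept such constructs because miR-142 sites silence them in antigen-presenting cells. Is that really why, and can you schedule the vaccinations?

That explanation is only a possibility. One such chimera depletes NK cells for months with little anti-drug antibody (ADA), but in SIV-infected animals. Weakened immunity, limited somatic mutation or tolerance from sustained exposure might also account for it.

1. Keep the mouse domains unchanged, with M428L/N434S IgG1, a heavy-chain C9 tag and three miR-142 sites. This design can work, whereas grafting takes time and guarantees nothing.
2. Choose two or three healthy, AAV9-seronegative animals whose target allotypes bind the antibody. Their infection status must match the vaccine cohort's, since expression could fail with intact immunity.
3. Inject 3 × 10^12 genome copies/kg across six muscle sites. Omit immunosuppressants, which would alter the vaccine responses you want to measure.
4. Follow serum antibody, ADA, subset counts and tag staining through week 13. An early ADA rise can subside, and the tag reveals cells that are merely coated.
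5. If antibody collapses while ADA climbs, try another clone or grafting first. If antibody levels off and the subset stays absent, schedule the vaccine study.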